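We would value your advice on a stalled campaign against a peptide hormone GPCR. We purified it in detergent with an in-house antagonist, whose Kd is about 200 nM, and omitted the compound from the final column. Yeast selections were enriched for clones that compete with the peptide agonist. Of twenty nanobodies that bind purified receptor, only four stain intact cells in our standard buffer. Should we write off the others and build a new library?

What stands out is that your receptor met an antagonist during purification and your cells never did. Agonist competition also favors clones that bind near the pocket, where a nanobody may need contacts with a drug to hold on. Omitting the compound from one column does not exclude such clones. Experience with this behavior is narrow, so test for it directly before rebuilding.

First, lay out all twenty clones against vehicle, your exact antagonist, any ligand added during expression, the agonist, and at least two antagonists with different sizes and substituents. The first two conditions are essential. An analog could miss the effect entirely, although an unrelated drug occasionally reveals an extra clone.

Second, adjust the dose. The usual 10 µM preincubation falls to 5 µM on dilution, and occupancy, L/(L + Kd), would then be only 96% for your compound. Preincubate at 40 µM for 30 minutes at 4°C, so that the final 20 µM gives 99%. Check the other ligands likewise.

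Third, add one volume of nanobody to give 250 nM and incubate for an hour. Maintain each ligand's final concentration during washing, secondary staining, and acquisition, or the complex may come apart before you read it.

Fourth, gate on an independent tag for surface receptor. Provisionally accept signals fivefold above receptor-negative cells treated with the same ligand, whichever condition produces them.

Fifth, group the hits by whether ligand is irrelevant, blocks binding, or is required. Clones that stay negative are unassigned and need a permeabilized stain.

Finally, confirm any ligand requirement with nanobody titrations in its presence and absence. Those clones are candidate allosteric modulators, so assay them with their partner present, for instance by titrating antagonist against fixed peptide with and without nanobody. Include radioligand dissociation, particularly for high-affinity partners, because signaling alone can miss an effect.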